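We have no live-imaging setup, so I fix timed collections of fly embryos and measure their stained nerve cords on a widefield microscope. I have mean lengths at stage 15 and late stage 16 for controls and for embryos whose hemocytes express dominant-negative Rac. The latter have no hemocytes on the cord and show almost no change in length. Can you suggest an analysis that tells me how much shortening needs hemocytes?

Hemocytes held in the head still secrete collagen IV, and these embryos suffer gut herniation, bent cords and less shortening than hemocyte-free ones. Your fixed samples therefore exaggerate the requirement too.

Repeat the collections with a serpent allele that prevents hemocyte formation. Stain whole embryos, heads included, before and during condensation to verify absence. Score damaged specimens separately. For each genotype, take S = 1 − (mean late length/mean early length); dependence is 1 − S(serpent)/S(control). Support for this bias is limited, so test it against your existing slides.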